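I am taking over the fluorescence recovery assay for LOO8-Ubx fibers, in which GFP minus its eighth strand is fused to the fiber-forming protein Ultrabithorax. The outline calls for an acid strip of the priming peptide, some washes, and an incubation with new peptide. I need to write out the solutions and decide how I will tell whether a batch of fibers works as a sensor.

A reading rises only when acid has vacated the sensor and new peptide can then complete it. Whatever glow survives the acid sits underneath that rise. A flat result could therefore reflect my preparation as easily as a bad batch.

My instinct would be to strip and wash at 0.5 M NaCl, but these fibers regain no significant fluorescence that way. Adding detergent at 0.3 M fails too. My best guess is a charge attraction between the empty pocket and Ubx. I needn't resolve that, because 1.0–1.25 M NaCl in the strip and washes brings the response back. Going to 1.5 M would bury it in background.

I'll make 0.1 M glycine-HCl, pH 2.0, and phosphate, pH 8.0, each with 1.25 M NaCl. The fibers get 10 minutes in the first and three 10-minute washes in the second. Then they get 120 µM peptide overnight at 25°C in phosphate with 0.5 M NaCl, where I expect signal-to-noise to roughly triple.

I'll carry companion fibers through without peptide, and pass a batch only when peptide lifts it clearly above them.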